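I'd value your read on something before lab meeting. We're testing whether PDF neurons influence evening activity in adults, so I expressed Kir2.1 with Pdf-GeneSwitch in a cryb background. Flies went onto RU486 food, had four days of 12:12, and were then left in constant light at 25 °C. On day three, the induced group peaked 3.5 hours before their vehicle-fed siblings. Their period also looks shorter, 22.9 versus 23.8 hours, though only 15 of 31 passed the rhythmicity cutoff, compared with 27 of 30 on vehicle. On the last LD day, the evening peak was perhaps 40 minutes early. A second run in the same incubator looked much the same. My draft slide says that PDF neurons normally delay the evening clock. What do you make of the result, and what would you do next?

The advance looks real, but the slide goes too far. Both runs used one light level, and in flies lacking CRY and PDF, phase in LL can depend on brightness enough to turn an advance into a delay, while cryb alone barely moves. Adult silencing may or may not behave that way. RU486 is also confounded with silencing. I'd title it "Adult induction of Kir2.1 in PDF neurons advances evening activity in cryb flies in LL at X lux" and flag the drug control as pending.

A 40 minute head start plus 0.9 hours per day for three days gives about 3.4 hours, so a faster clock could explain nearly the whole shift. However, that period comes from only half the induced flies, and the lost rhythmicity is a result in itself.

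In order, I would do the following:

- Plot each fly's daily peak, including flies below the cutoff where scorable, after excluding dying ones. A growing gap supports a period change, while a fixed gap suggests altered phase or output.
- Repeat at roughly 30, 300 and 1,000 lux at the tubes, scoring phase on day two, before rhythms fade. Claim a general advance only if it holds at all three.
- Run driver-only and UAS-only flies, all cryb, on RU486 and vehicle. Shuffle monitor positions.
- Test adult Pdf RNAi, because silencing affects more than PDF release. Pdfr knockdown in evening cells would then locate the target.
- Stain PER in the LNds and fifth s-LNv every four hours around day three. An earlier molecular cycle with normal amplitude and nuclear cycling, plus clean drug controls, would justify saying "evening clock."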